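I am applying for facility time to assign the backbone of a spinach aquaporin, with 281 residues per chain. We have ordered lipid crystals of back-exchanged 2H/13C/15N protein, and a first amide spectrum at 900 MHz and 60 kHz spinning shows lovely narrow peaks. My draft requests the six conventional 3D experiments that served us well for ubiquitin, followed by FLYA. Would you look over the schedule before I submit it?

Expand the request to eight spectra by adding one full pair of linking experiments. Ubiquitin has few enough amides for each to identify its own carbons. With 281 residues, shared amide positions and similar carbon shifts can hold automation to about a quarter of the sequence, however narrow the peaks. An extra pair may bring that to around half, after which returns diminish.

Begin with (H)CANH and short sensitivity tests. If the signal supports it, run 4D (H)COCANH and (H)(CO)CACONH, perhaps nonuniformly sampled, to match CO and CA jointly. If it does not, run 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH to reach the nitrogens on either side. Enter the pair in the FLYA library, retain shifts that agree in at least eight of ten runs, and examine each stretch yourself.

These expectations have little evidence behind them and may differ for a helical protein. Recalculate with subsets of your lists, and move to manual work once the gains flatten. Also check back-exchange, because buried helices that stay deuterated will be invisible in either pair.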